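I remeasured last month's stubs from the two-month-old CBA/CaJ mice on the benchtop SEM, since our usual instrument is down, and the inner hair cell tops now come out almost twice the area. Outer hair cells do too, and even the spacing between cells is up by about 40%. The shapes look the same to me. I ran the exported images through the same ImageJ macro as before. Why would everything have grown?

Almost certainly your macro is applying the old instrument's pixel size to the new images. A 40% increase in length gives 1.4 squared, or 1.96 times the area, so one scale error explains the spacing, both cell types and the unchanged shapes. Dried, coated tissue would not expand evenly like that.

The same nominal magnification can give different pixel sizes on two SEMs, because magnification is defined against a reference display size and the images may have different pixel counts. Look in the macro for a hard-coded Set Scale line or conversion factor, and check whether Global is ticked in Analyze, Set Scale. The next possibility is that the export resized the images while keeping the original calibration, which you can fix by using the native TIFFs. Least likely, the benchtop itself is out of calibration.

The quickest check is to measure the printed scale bar on a benchtop image under the calibration your macro applies. If a 10 µm bar reads about 14 µm, you have found it. Do the same on one of last month's images, in case the old numbers were the wrong ones. If both bars read correctly, image a calibration grating or a TEM grid of known pitch at the same voltage and working distance as your samples, and ask the facility to recalibrate if it is off. If it is accurate, test the usual instrument when it returns.

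Then clear the global scale, have the macro set the pixel size for each image, and write that value into the results. Rerun the analysis, since size filters in calibrated units may have selected different cells, and adjust any smoothing radii given in pixels. You shouldn't need to reimage.

If the exports have no bar or metadata, calibrate from two distant landmarks visible in both sessions at the same tilt. Avoid simply dividing by two, because the 40% is only an estimate.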